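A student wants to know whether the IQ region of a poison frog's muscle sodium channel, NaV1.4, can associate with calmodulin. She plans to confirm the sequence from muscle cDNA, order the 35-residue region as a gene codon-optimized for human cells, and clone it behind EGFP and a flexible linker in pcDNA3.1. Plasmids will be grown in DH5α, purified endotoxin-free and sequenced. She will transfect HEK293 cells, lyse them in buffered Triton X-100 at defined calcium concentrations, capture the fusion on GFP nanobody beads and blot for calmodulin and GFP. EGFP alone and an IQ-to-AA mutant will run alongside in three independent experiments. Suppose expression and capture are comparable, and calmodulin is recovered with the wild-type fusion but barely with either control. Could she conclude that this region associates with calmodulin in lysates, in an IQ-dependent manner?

My first question is whether human cells offer a fair partner for a frog sequence. Calmodulin is essentially identical across vertebrates, so they do. Codon optimization leaves the peptide unchanged, and confirming the sequence from muscle cDNA protects against a faulty annotation. Whatever toxin resistance the frog's channel might have does not bear on this isolated cytoplasmic segment.

Next I would compare the amounts of bait and partner. Cellular calmodulin is roughly several micromolar, and a strongly expressed fusion could match or exceed that, while lysis dilutes both perhaps fiftyfold. Calmodulin could therefore become limiting, and weak complexes could fall apart during washing. Both effects would reduce recovery, however, and neither would create a preference for wild type. Saturated beads would not explain it either, given comparable capture. High bait concentration might favour a modest interaction, but she is not claiming an affinity.

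Calcium released from the cells could shift a poorly buffered solution, but she is working at defined concentrations and is not claiming a calcium threshold. Calcium-loaded calmodulin also binds many amphipathic helices, which raises the possibility of general stickiness. EGFP alone rules out the tag and beads, while the loss of recovery with two substitutions shows that those residues matter. They might contribute through direct contacts or through local structure, and either counts as IQ dependence. A cleaved fusion would be roughly four kilodaltons smaller, which the GFP blot should reveal.

The complex could form after lysis, or could involve another protein. Those possibilities would limit a claim about direct binding or living cells, but association in lysates allows for both. Similarly, the fragment may be more exposed than in the complete channel, whose regulation she is not claiming to have tested.

I see little risk of a misleading result and would go ahead as planned. Given those findings, she could conclude with good confidence that this region associates with calmodulin in HEK293 lysates, in an IQ-dependent manner, at the calcium concentrations where recovery was seen.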